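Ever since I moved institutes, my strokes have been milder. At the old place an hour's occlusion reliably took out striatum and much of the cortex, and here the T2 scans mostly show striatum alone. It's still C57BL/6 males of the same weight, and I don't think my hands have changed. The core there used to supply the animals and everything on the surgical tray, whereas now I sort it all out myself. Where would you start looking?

Start with the filament. Striatum-only lesions usually mean the cortex kept some flow, and a slightly thinner tip or shorter coating will do that. Ask the old core exactly what they supplied, including coating diameter and length, since "6-0" describes only the thread. For mice around 25 g, a silicone tip of 0.22 to 0.23 mm is typical. Coating length matters too, because a longer tip also blocks collateral supply through the posterior circulation. Measure yours, and use a fresh one each time.

Next, check the substrain and vendor. C57BL/6J and 6N, and colonies from different breeders, can differ in stroke susceptibility and vascular anatomy. Order from the original source, and match age as well as weight.

Temperature and anesthesia come third. Mice that cool during occlusion or recovery get smaller infarcts, especially in cortex, and the core may have provided a warmed recovery box you never thought about. Verify your probe, hold 37°C during surgery, and keep them warm through occlusion and for a couple of hours afterward. Match the anesthetic, carrier gas and whether they wake during the hour, since prolonged isoflurane and pure oxygen can both protect.

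The quickest way to separate these is to record Doppler flow over the MCA cortex for the whole occlusion. A drop of less than about 80%, or one that creeps back, points to the filament or collaterals. A deep, sustained drop with spared cortex points to temperature, anesthesia or substrain. Ask the old core to mail you a few filaments, and alternate them with yours in five or six mice each. Scan at the same interval as before, ideally 24 hours, because early T2 underestimates the lesion.

If everything matches and the cortex still survives, pilot 75 minutes, watching mortality. I'd leave that until last, since extra time won't fix a leaky occlusion.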